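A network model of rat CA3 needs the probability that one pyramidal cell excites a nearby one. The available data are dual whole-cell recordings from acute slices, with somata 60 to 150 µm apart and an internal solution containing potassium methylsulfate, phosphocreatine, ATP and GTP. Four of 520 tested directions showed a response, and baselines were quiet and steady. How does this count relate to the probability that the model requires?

A connection is counted only if it exists, survives slicing, still transmits after the pipettes arrive, and exceeds the noise. Writing each successive conditional probability as a factor gives the expected detection rate:

d = p × s × u × q.

Taking 4/520 as p assumes that the other factors equal one. Quiet baselines support only a high q. They say nothing about u, because ATP and GTP spilled during approach may suppress transmission before recording starts. Healthy inhibition does not establish u either, and other laboratories using similar solutions may share the bias.

To isolate u, change only the solution. Interleave standard and ATP/GTP-free internals in separate slices, matching age, temperature, subregion and spacing. Limit pressure and repeated approaches, and monitor rundown. Then p, s and q should cancel:

R = d(free)/d(standard) = u(free)/u(standard).

Estimate each d as connections over tested directions, with intervals for both rates and R clustered by animal. An R clearly above one indicates masking. Rates of 1% and 4% give expected counts of only five and twenty in 500 directions, so plan roughly that many per condition.

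To probe s, fill and trace the cells. Frequent contacts between apparently unconnected partners argue against severed axons.

To remove pipettes altogether, image a sparse, soma-targeted voltage indicator at 1 kHz at room temperature. Keep sources and targets with at least ten spontaneous spikes. Average targets around source spikes, normalising to each target's spike height. Accept fast-rising, slowly decaying responses beginning within about 2 ms, provided they are absent in unconnected neighbours and vanish under AMPA blockade. Exclude noisy directions and cross-talk, common within 50 µm, from both counts. Weak connections will still escape.

Evidence on R is thin and the mechanism unproven, so do not borrow a multiplier. Meanwhile, model 0.05 per ordered pair as a probable underestimate, and test 0.01 to 0.15.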